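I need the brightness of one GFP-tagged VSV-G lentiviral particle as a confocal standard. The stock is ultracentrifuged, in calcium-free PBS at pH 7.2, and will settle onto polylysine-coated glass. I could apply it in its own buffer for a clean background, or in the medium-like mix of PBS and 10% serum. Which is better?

I'm defining a unit from objects whose insides I can't see. If some are multiples, the unit is inflated, and everything divided by it comes out low. At hyperexcitable fly synapses, supposed single-vesicle signals are oversized, probably because vesicles release together. Spots holding several virions would likewise make me undercount particles in cells.

Light scattering shows that this vector gathers into 400-500 nm clusters when there is little serum per virion, and that raising the ratio disperses them. I suspect that clusters would persist on glass. I'll dilute tenfold into the 10% serum mix, below pH 7.4, and compare spot intensities with a buffer-only slide. The bright tail should shrink while the lowest peak stays put. If so, that peak is my standard.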